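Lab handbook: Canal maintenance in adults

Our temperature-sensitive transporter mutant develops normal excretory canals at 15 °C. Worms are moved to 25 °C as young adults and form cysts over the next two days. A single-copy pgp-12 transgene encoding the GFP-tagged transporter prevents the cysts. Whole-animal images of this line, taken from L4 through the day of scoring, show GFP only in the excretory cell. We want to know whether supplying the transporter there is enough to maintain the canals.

1. Establish when the gene's activity is being tested. Rescue with pgp-12 or glt-3 is hard to interpret for defects present at hatching, because both promoters also drive expression in other embryonic tissues. Here the canals form normally and function is lost only in adulthood, so that concern does not apply.

2. Match the expression images to that period. They come from the rescuing line itself, cover the entire temperature shift and show the transporter in just one cell. The driver is therefore already verified at the relevant stage.

3. Keep pgp-12 and run the ordinary rescue assay. There is no need to rebuild the construct with T28H11.8, whose advantage is cleaner expression in embryos.

4. Shift transgenic mutants, nontransgenic mutants and wild-type adults together, and score cysts blind to genotype. This controls for age, heat and observer expectation. Leave some mutants at 15 °C to confirm that cysts depend on the shift.

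5. Report that expression in the excretory cell is sufficient to maintain adult canals. State which stages were imaged, so readers can see what supports the claim.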